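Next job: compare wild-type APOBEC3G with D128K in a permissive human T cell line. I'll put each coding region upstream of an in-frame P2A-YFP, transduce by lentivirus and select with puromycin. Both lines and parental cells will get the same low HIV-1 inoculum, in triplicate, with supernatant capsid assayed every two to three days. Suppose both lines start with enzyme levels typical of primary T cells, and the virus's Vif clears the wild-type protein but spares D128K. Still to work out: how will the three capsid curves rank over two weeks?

Your P2A design is best suited to proteins that tolerate a C-terminal extension, because the upstream product keeps about 20 extra residues. It is worth asking whether APOBEC3G is one of them. To change the ranking, the tail would have to remove most of its packaging or antiviral activity. Packaging depends mainly on RNA binding by the N-terminal domain, which also carries residue 128. The catalytic domain is nearer the tail, but APOBEC3G routinely remains antiviral with C-terminal epitope tags. Both variants carry the same extension, and any small amount of unseparated YFP fusion would leave plenty of free enzyme. I would expect a minor effect at most.

The spreading assay also relies on several rounds of replication, since APOBEC3G acts by entering virions and damaging the next infection. Your inoculum, assuming it comes from cells lacking the enzyme, will infect all three lines about equally, and the first burst of capsid will look similar. A high inoculum could therefore hide restriction, but a low one followed for two weeks allows several rounds for the difference to compound. Levels typical of primary T cells are enough to restrict when Vif cannot remove the enzyme.

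I expect parental cells to rank highest, wild-type equal or slightly behind, and D128K far below both. The first two should rise steeply, peaking roughly in the second week, with perhaps a short delay for wild-type if a little enzyme escapes Vif. D128K should stay low or rise much later, because its virions carry enzyme that impairs reverse transcription and hypermutates the viral DNA. Some early capsid in those cultures is expected from the first round. Compare the rising phases, since the parental and wild-type curves may fall late as their cells die.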